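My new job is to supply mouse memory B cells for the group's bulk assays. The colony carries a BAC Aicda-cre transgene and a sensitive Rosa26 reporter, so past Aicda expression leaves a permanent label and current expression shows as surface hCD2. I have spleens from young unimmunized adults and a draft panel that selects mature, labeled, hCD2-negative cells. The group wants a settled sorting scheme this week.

The label tells me that Cre once acted, but it does not tell me when. Low Aicda expression in developing cells can mark them for life, and their naive descendants pass straight through a CD93 exclusion. In mice like ours, they could dominate a bulk measurement.

My first task is therefore to measure b, the labeled fraction of transitional T2 cells, and f, the labeled fraction of mature non-germinal-center cells, in the same animal. The ratio b/f estimates how much development explains, provided labeling is constant and does not track survival. Near one, the label alone is almost useless for finding memory. Cre-negative controls miss this because the recombination is real. Not every lab sees the same thing, so I will measure it for each driver, reporter and age.

Then every collected cell needs a second credential. Inside the labeled, resting gate, I will sort IgM⁻IgD⁻ cells as switched memory. Any IgM⁺ sample will be separate, exclude marginal zone cells and require CD73, CD80 or PD-L2. I will report losing marker-negative memory and recover numbers by pooling mice.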